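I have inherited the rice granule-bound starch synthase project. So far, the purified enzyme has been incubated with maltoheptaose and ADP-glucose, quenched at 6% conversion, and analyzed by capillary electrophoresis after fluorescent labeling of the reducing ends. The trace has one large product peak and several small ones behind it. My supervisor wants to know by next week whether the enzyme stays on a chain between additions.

One label per chain gives me approximately molar peak areas, so a Poisson comparison is tempting. But that assumes maltoheptaose, at seven units (DP7), reacts like its products. The barley enzyme becomes roughly three times faster at DP8 and appears processive from there. If my products react r times faster than my acceptor, about rx/2 of them get extended again at conversion x without any retention. A threefold jump would give 9% where Poisson predicts 3%. Above all, then, I need a longer acceptor and measured rates.

1. I will locate any jump by coupled ADP detection, testing every available length at 10 mM with 1 mM ADP-glucose. I will repeat this at subsaturating acceptor to get relative rates k.

2. I will choose an acceptor at or above the jump, probably DP9, and run maltotriose alongside it. Soluble starch synthase I will be my distributive control.

3. Starting with 5 mM acceptor and 7.5 mM donor, I will sample from a few percent conversion until the donor runs out, labeling after quenching. Later samples are unusable because ADP can drive the reverse reaction. Growing peaks shorter than the acceptor would warn me.

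4. I will simulate molar concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), holding k constant beyond my longest acceptor and then varying that assumption. Model and traces must be compared at equal glucose incorporation.

5. I will look for a long tail while the acceptor still exceeds its first product. Distributive growth at similar rates gives a moving bell.

6. Since fast rebinding also makes tails, I will extrapolate the long acceptor's fraction of multiply extended products to zero conversion. A positive intercept supports processivity.

I will report each length separately. The DP8 boundary rests on one enzyme's product profiles, without direct evidence of retention, so rice may differ.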